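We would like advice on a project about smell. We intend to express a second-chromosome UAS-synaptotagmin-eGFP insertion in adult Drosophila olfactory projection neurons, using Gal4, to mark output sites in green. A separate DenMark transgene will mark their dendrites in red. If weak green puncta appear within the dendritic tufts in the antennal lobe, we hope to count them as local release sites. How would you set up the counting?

Establish whose puncta they are before counting. The third-chromosome DenMark and synaptotagmin-eGFP stock gives green staining in the adult subesophageal zone with different taste projection neuron drivers, irrespective of whether they have dendrites or terminals there. Whether this extends to your insertion and region is unsettled. If it does, your counts could include spots that are not your neurons' release sites.

Breed flies with the same reporter copy number and no Gal4. Stain several alongside your samples, image everything identically, and shortlist puncta clearly above the control range in the same glomerulus.

Then try a third-color membrane label, ideally in single-cell clones, to place those puncta on branches in single optical slices. Finally, test those branches with tagged Bruchpilot-short, an independent release-site marker, including its own no-Gal4 control.

*"How much can we trust that control, and what if the background swamps everything?"*

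Trust it for expression without Gal4 only. Even a blank control leaves spillover into dendrites possible. If background swamps the signal, try another reporter with a fresh control, and count only puncta supported by both follow-up tests.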